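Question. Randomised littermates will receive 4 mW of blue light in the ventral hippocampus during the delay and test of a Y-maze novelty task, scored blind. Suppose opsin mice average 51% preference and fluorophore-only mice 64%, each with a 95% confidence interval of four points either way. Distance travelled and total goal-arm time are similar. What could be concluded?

Model answer. Both groups experience a procedure that could itself alter behaviour. Such a procedure hides a treatment effect when it uses up the range over which scores can fall. Light during the delay and test can do this, probably by distraction, bringing opsin-free mice to 50% even though they perform well after sample-phase light.

For the assay to fail that way, the controls must lose their preference. These controls have an interval of 60–68% under the very schedule being tested, comfortably above chance. There was a preference available to remove, and the ordinary comparison between groups stands.

We could conclude that opsin-driven stimulation during the delay and test reduces novelty preference by about 13 points, to a level indistinguishable from chance.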